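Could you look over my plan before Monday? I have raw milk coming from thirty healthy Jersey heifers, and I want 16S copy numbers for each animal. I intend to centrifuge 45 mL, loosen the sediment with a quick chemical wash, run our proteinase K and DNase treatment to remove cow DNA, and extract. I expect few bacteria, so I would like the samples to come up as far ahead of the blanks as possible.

Your Ct values arise from whatever survives pelleting, host depletion and extraction, and spinning untreated milk starts that chain with cells embedded in clotted casein. First mix each 45 mL with 2 mL TE and 3 mL of 0.5 M EDTA, pH 8.0. Then centrifuge at 13,000 × g for 20 minutes at 4 °C. Expect an unclotted pellet and roughly three to four times the signal that a quick EDTA wash afterward would give, however adequate its dose appears. That estimate rests on little evidence, so try both orders on replicate portions of one milk.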